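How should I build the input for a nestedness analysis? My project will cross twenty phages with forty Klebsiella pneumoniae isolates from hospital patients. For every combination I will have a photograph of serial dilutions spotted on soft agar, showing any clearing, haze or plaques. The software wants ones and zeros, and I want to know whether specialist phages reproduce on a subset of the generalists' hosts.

**Best answer:** Hold off on cells with opaque zones but no plaques. A minority of such isolates amplify phage in liquid, so automatic zeros lose links, while automatic ones invent them.

Shake each pair in LB (0.1 phage per cell, 37 °C, 24 hours), then titrate the cell-free liquid on the propagation strain. Include phage alone, bacteria alone and phage with that strain as controls. A repeatable gain over input could come from your stock, a rare variant or a resident prophage, and this test cannot say which. Keep those links separately tagged, and calculate nestedness both ways.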